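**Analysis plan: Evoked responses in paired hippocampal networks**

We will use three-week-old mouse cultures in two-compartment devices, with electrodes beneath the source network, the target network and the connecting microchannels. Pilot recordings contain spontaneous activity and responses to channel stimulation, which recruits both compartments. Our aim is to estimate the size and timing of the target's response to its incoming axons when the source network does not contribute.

A quick experiment with tetrodotoxin (TTX) in the source could wrongly credit source bursts with nearly the whole target response. TTX can remove most evoked responses despite a calculated counterflow, probably by reaching the stimulated axons, while target spontaneous firing stays normal. We will therefore block source glutamate receptors, which spares conduction even if drug enters the channels.

1. We will record baseline spontaneous activity and responses to 200 biphasic pulses (±800 mV, 260 µs per phase, 3 seconds apart).
2. Each device will receive a sham medium exchange, followed in a separate round by 50 µM CPP and 50 µM CNQX in the source.
3. The target's fluid surface will stand about 2 mm higher, giving roughly 20 Pa (density × gravity × height difference). We will measure heights, since well shapes may differ.
4. After each handling, we will exclude 20 minutes and then repeat the recordings.
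5. The primary outcome will be spikes per electrode 10–300 ms after each pulse, compared with baseline and sham in both compartments. Isolation succeeds only if source responses vanish and target responses persist. A fading target response will prompt a check for antagonist leakage.
6. We will report residual source firing, since intrinsic and directly evoked antidromic spikes survive blockade. Continued bursting may reflect other transmitters.

Secondary outcomes will be response peak time, which may advance, and spontaneous burst rate and strength. Large and small bursts will be analyzed separately, because pooling can conceal large bursts becoming slightly weaker and more frequent. Responses include recurrent target activity, so we will call monosynaptic only early, time-locked spikes that disappear under target receptor blockade.

Support for this approach is limited to one device design, without direct leakage measurements. Each device must therefore pass step 5 before we interpret its results.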